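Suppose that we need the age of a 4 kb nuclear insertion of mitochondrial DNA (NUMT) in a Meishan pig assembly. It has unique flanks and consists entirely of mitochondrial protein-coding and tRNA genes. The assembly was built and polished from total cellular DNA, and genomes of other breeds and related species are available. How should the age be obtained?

The fast-evolving control region often distorts such dates, but this insertion contains none of it.

Notice instead that the sequence to be measured was assembled amid a large excess of the sequence it will be measured against. The two can then end up artificially alike, probably because reads from the more numerous source dominate the consensus. Total DNA provides that excess as mitochondrial reads, so the NUMT's divergence, and hence its age, may be understated.

In pigs, a properly placed NUMT can be lifted from about 90% to 98% identity and appear roughly fivefold too young. The solution therefore begins with a table of identities. Retrieve the locus by its flanks from independent assemblies, and align each copy to one mitogenome, concatenated twice to allow for circularity. The values should nearly coincide. Rebuild any copy that is several points high from long reads anchored in the flanks. Only then estimate an age, giving a range and checking it against which species share the insertion.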